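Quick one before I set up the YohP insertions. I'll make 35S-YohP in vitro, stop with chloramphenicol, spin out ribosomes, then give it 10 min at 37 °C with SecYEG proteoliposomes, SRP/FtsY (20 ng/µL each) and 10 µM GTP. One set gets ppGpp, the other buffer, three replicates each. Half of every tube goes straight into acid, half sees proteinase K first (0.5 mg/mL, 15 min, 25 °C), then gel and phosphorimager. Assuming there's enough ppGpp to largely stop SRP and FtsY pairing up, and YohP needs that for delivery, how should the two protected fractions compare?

YohP is a very short, hydrophobic membrane protein that leaves the ribosome before SRP can engage it in the usual cotranslational way. After chloramphenicol and the spin, it is a finished chain waiting in the extract. Some may aggregate or stick to the tube, but SRP can recognise released YohP, so removing ribosomes does not remove the route being tested. Losses during the wait affect both sets alike and would erase the comparison only if almost no competent protein remained, which is unlikely with prompt handling.

During the ten minutes at 37 °C, YohP in the buffer tubes can bind SRP, reach FtsY and pass into the membrane. With ppGpp largely preventing that pairing, it remains free or held on SRP. Some might enter the lipid unaided, but this would have to rival targeted insertion to hide the effect, contrary to the assumed dependence on SRP.

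The stalled chain then meets proteinase K, raising the possibility that SRP, FtsY or the membrane surface shields it and makes it look inserted. To cancel the difference, that shelter would have to preserve it about as well as a bilayer does. Yet the protease, at 500 µg/mL, exceeds each targeting factor 25-fold by mass and has 15 minutes to act. Those factors are themselves digestible, and a reversibly bound chain is exposed whenever it dissociates. Shielding is therefore more likely to add a modest background than to match true insertion. A tube containing SRP and FtsY with protein-free liposomes would measure that background.

The protected fraction, calculated as the signal after proteinase K divided by that in the matching acid-only half, should be clearly lower with ppGpp than with buffer. It should fall towards the background level without necessarily reaching zero, while the undigested totals remain similar because synthesis ended before ppGpp was added.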